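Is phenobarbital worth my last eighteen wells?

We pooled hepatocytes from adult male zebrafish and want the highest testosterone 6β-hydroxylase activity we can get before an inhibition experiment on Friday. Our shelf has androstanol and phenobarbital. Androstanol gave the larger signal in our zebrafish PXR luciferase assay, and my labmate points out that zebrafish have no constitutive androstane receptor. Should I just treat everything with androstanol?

Give phenobarbital those wells. Despite the missing receptor, it can produce roughly double the activity you get from androstanol, probably through PXR. Luciferase results indicate the doses you need but can put the maximal responses in the wrong order, perhaps because liver cells metabolize steroids.

Run triplicates of vehicle and 0.1, 0.3, 1, 2 and 3 mM phenobarbital for 48 hours, checking viability. Expect a half-maximal response near 1 mM. Support for this ranking is limited, so compare it with an androstanol series centered on 20 μM, and use whichever gives more activity.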